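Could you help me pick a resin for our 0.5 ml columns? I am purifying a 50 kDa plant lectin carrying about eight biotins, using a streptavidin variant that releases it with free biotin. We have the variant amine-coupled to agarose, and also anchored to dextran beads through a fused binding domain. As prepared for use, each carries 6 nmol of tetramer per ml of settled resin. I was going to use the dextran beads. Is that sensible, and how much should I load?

The usual approach is to choose oriented anchoring because it leaves more binding sites usable, and its flaw is that it ignores how much ligand the beads hold. A bulky fusion can saturate its support at so low a density that amine-coupled resin binds more per millilitre. Your resins both carry 6 nmol/ml, however, so there is no density penalty. Go ahead with the dextran beads.

1. Assume two usable sites per tetramer and a starting efficiency of 0.75. The capacity is then 6 × 2 × 0.75 × 50 ÷ 1,000, or 0.45 mg/ml. The agarose, at an efficiency of 0.5, would give 0.30 mg/ml.

2. Multiply by your 0.5 ml bed and load to 80%, which is about 0.18 mg per column.

3. Check on one column, since these efficiencies rest on little evidence. Overload it, allow 30 minutes of contact, and subtract the protein in the flow-through and washes from the input. Measure the eluate as well, to confirm that the bound lectin comes back.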